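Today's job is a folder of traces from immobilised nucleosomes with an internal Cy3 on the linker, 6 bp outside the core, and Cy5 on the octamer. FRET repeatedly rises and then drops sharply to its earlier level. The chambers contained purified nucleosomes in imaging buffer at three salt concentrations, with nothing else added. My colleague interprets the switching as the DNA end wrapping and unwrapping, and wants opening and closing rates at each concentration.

Is there any reason to distrust these returns? A linker dye can mislead when a remodeller pulls it into the tightly wrapped core, where it may obstruct sliding and make the DNA slip back. Support for that is limited and varies between labs, so in a sliding experiment I would check it by comparing labelled and unlabelled substrates on a native gel. I would also record enzyme without ATP, since binding alone can produce rises and resets.

These chambers contain no remodeller, though. Nothing is pulling the dye into the core, and there is no motor whose binding could imitate movement. Spontaneous wrapping and unwrapping is the sensible reading, so I will analyse it as requested.

I will keep one octamer labelling class, remove blinks and bleached segments, and fit a two-state hidden Markov model. Provided the dwells last several frames, the opening rate is one over the mean high-FRET dwell, and the closing rate is one over the mean low-FRET dwell. Then I will plot both against salt.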